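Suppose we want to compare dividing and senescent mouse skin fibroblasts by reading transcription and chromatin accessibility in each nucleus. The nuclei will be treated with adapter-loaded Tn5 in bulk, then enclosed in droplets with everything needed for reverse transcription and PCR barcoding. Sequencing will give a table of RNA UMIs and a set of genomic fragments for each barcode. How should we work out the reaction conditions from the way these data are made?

Both libraries are made in the same droplet, so any condition chosen for the RNA also acts on the tagmented chromatin. The recipe follows from that.

1. Give each library a score. For RNA, count UMIs per nucleus. For ATAC, calculate FRiP = reads in peaks ÷ total ATAC reads.

2. Consider how the scores move. Going from 2 to 4 mM MgCl₂ raises the first and lowers the second. A longer reverse transcription does likewise. Maximizing UMIs alone therefore selects conditions that harm the chromatin data.

3. Ask what enters with the nuclei. Tagmentation can leave Tn5 and free adapters behind. Magnesium probably reactivates the enzyme while the adapters prime unwanted amplification, although it might instead encourage mispriming with no new cutting.

4. Address those suspects before encapsulation, which is the decisive step. Prepare the master mix so that each droplet contains 4 mM MgCl₂, 1 µM unamplifiable decoy DNA intended to capture Tn5, and 0.5 µM adapter-complementary oligonucleotide, blocked at its 3′ end to prevent extension. FRiP recovers to about its 2 mM level, and the extra RNA remains. This outcome does not depend on which explanation is correct.

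5. Set the incubation. Reverse transcription for 90 minutes at 42°C balances the two scores.

6. Check any departure. The rescue is established in mouse fibroblast nuclei on one platform. For different equipment, primers, Tn5 loads or additive doses, split one tagmented batch into duplicates of 2 mM, plain 4 mM and supplemented 4 mM. Score them at equal depth against a shared peak set, without filtering on FRiP, since filtering would hide the loss. If FRiP agrees throughout within duplicate scatter, the additives are optional for FRiP. If they reverse a fall, retain them. If the fall persists, use less magnesium or a shorter incubation. This reveals whether they help, but not how.

For the senescence comparison, adopt the supplemented 4 mM mix and the 90-minute incubation.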